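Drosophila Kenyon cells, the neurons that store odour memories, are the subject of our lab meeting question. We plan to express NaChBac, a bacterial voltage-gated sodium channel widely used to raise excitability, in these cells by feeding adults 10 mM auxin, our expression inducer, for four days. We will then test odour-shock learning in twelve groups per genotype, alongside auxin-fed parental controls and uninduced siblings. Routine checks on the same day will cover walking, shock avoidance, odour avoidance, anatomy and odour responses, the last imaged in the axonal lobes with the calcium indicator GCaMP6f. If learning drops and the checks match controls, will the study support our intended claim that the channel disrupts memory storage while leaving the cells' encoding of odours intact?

Suppose learning does fall while every check looks normal. Auxin toxicity would be a poor explanation, because the parental controls drink it too, and normal walking and avoidance would argue against gross motor or sensory defects. Some channel could be expressed without auxin during development, but uninduced siblings share that exposure, so normal learning in them would tie the deficit to adult induction. Twelve groups per genotype is a reasonable sample for a substantial effect.

The harder question is what matching calcium signals mean. Odour identity lies in which few Kenyon cells fire, whereas fluorescence from a lobe sums many axons. Five percent of cells responding strongly and ten percent responding half as strongly could give the same total, despite different overlap between odours. Learning depends on that overlap, because shock modifies the output synapses of whichever cells were active. Innate odour avoidance would not expose the problem, since it largely bypasses these cells.

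Nor can we assume that the channel just adds ordinary spikes. NaChBac gates far more slowly than native sodium channels and can produce depolarizations lasting hundreds of milliseconds. These can inactivate native channels, and four days allows time for compensatory changes, so spiking might even fall. GCaMP6f reports accumulated calcium, which a plateau can supply as well as a spike train. Inhibitory feedback from the APL neuron also tends to steady total activity, further hiding changes in individual cells. An altered odour code could thus produce both normal lobe signals and poor learning.

The study would not support the intended claim, and we can be fairly confident of that limitation without knowing whether encoding actually changes. It would show that adult expression impairs learned performance with bulk odour responses preserved. To argue for intact encoding, we should add single-cell imaging of sparseness and odour overlap, plus patch recordings of odour-evoked spikes, after the same induction. Even then, we should say learning, since this test cannot separate storage from acquisition or retrieval.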